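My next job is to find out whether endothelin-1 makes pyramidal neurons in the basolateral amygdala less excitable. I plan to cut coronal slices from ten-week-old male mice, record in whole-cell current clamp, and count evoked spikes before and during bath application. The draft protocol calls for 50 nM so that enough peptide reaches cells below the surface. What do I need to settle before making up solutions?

First, I'll lower the starting concentration to 200 pM. In these neurons, that slows firing and raises threshold current while leaving spikes to count. Just 1 nM abolishes them, so 50 nM overshoots badly. I'll compare baseline and peptide using 500 ms steps from 0 to 500 pA, in 100 pA increments.

Why not accept silence as a strong result? There is also weaker evidence that nanomolar doses constrict large slice vessels and make recordings unstable. The silence might be real inhibition, vascular disturbance or injury, and none of those is proven. Vehicle won't tell me, since it constricts nothing.

Before interpreting anything higher, I'll apply 200 pM and then 1 nM in a few fresh slices, following spikes, series resistance, input resistance, resting potential and a nearby vessel's diameter. I'll widen the range only if the tissue stays still, the cell stays healthy, and lost spikes return with stronger current or washout. The first working solution will be 200 pM.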